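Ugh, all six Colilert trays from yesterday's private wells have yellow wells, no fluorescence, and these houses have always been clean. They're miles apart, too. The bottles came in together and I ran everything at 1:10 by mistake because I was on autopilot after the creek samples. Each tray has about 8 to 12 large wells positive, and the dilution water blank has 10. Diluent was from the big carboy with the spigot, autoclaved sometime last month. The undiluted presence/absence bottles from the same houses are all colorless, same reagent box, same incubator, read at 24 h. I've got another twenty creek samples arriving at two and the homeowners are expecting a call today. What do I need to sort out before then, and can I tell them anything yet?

Your carboy water is almost certainly contaminated, probably at the spigot. The blank matches the samples at roughly 11 MPN per tray, while the colorless undiluted bottles clear the reagent and sample bottles.

You can call the homeowners today. Provided the presence/absence tests were a full 100 mL, within holding time and passed their usual QC, report total coliforms and E. coli as absent. Resample any that miss those conditions.

Before two o'clock:

1. Take the carboy out of service. To confirm the source, first collect 100 mL through the spigot and 100 mL aseptically from the top, and run both.

2. Find fresh diluent. Use unopened sterile, unbuffered water, or autoclave deionized water now in small bottles (121 °C for 15 minutes, longer for larger volumes) so it has time to cool. Twenty samples at 1:10 need 1.8 L, so prepare about 2.5 L.

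3. Disinfect the bench, wipe down the sealer insert and get fresh sterile pipettes and dilution vessels. Include a blank at the start and end of today's run. If either turns yellow, check those supplies and your handling next.

4. Record the six trays as invalid because of the failed blank, and note the dilution error.

Afterward, review everything diluted from that carboy since its last clean blank, including yesterday's creeks. At 1:10, it added roughly 100 MPN/100 mL to reported total coliforms, so qualify or invalidate those results without subtracting the blank. The E. coli counts are probably unaffected because nothing fluoresced, but they still need the QC flag.

I'd switch to single-use 90 mL dilution bottles for good, since spigots are hard to keep sterile.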